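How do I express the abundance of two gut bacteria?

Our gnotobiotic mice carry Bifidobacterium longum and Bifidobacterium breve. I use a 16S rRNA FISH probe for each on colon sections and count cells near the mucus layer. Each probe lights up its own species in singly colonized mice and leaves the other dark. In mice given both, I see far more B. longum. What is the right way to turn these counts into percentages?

Best answer: An rRNA probe counts only the cells it manages to label, and a specific probe can still miss many of its targets in a mixed sample. Dividing by the sum of two such counts makes the missed cells vanish and flatters the species that stains better.

You therefore need an independent total from each mouse. Hybridize an adjacent section with a Bifidobacterium genus probe and count the corresponding area. With longum density A, breve density B and genus density G, report A/G, B/G and an unassigned fraction of 1 − (A + B)/G.

Suppose G were 200, A were 90 and B were 30. The apparent 75% for longum could really be anywhere from A/G, or 45%, to 1 − B/G, or 85%. That would not establish a majority. Leave the remaining 40% unassigned.

Simple percentages are fine when A + B agrees with G as closely as replicate genus sections agree with each other. This approach is unvalidated for your system, so check against a DNA stain in singly colonized mice that the genus probe detects both species equally.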